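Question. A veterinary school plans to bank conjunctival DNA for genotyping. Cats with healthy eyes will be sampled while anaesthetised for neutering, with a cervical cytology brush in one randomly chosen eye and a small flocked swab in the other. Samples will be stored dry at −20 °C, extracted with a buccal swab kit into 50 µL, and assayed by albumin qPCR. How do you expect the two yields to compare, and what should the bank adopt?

Model answer. A struggling cat might seem likely to spoil the comparison, but these animals will be unconscious.

What matters more is that the collectors differ in several ways at once, of which roughness is merely the most obvious. Any tool that carries material from a surface to a tube must touch that surface, loosen the material, hold on to it and finally let it go. Stiffness mainly helps with loosening, so a tool can excel at that and still deliver little.

Here the brush is the stiffer tool, but the swab probably fits the conjunctival sac better, and its dense fibres may hold and release scant cells better. Those explanations are untested, and could not alone tell us the winner. It is known, however, that on healthy feline conjunctiva the swab gives more. A bank that chose by abrasiveness would forgo roughly four-fifths of the DNA it could have stored.

Expect the swab's Ct to be about 2.5 cycles lower, meaning five to six times more host DNA, although the margin may vary with the models used. To confirm this, run duplicates with a standard curve, subtract swab Ct from brush Ct for each cat, check the differences for normality and apply a paired t-test. The yield ratio is (1 + E) raised to the mean difference, where E is 1 for perfect doubling. Unless those pairs show otherwise, the bank should adopt the small flocked swab.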